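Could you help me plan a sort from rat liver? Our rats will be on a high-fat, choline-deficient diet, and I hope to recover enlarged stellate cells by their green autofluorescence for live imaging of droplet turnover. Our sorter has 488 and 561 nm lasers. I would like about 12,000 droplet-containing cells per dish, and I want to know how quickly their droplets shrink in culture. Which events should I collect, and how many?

Compare scatter bands under the microscope before committing the preparation. In mice on the choline-deficient, amino acid-defined, high-fat diet, the most granular green events mostly yield opaque cells lacking discrete droplets. About one in four is intact, compared with one in two at medium side scatter. Both forms glow green, so fluorescence purity cannot separate them. Whether rats or your sorter will behave this way is an open question.

1. Finish dissociation, the density gradient and sorting on the same day, since a second day costs viability.
2. Display singlets by green fluorescence (488 nm, 513/26 filter) and side scatter. Begin with 561 nm scatter to try to avoid droplet fluorescence, although 488 nm may do just as well.
3. Use linear scatter, which appears to expose bright, low-scatter cells that logarithmic gates can miss. That benefit hasn't been quantified.
4. Sort small medium-band and high-band samples. Score these and some pre-sort suspension for intact and opaque cells, using phase contrast and trypan blue.
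5. Count what actually arrives in the tube, which will be fewer cells than reported events. Calculate events needed as intact cells wanted ÷ (cells recovered per event × intact fraction). If recovery is 0.6 and the intact fraction is 0.5, collect 40,000 events per dish.
6. Try a gentler sort if opacity is new after sorting, or a gentler isolation if dead opaque cells precede it. Give viable opaque cells their own tube.

Why do the cells look opaque? Most likely they are dead or damaged, which fits their rising share over days in mouse cultures. However, they might be opaque before sorting, and might even be alive.

You can choose the gate without knowing the cause. Cap scatter and image the medium band if your rat pilot shows it is clearly more intact, and otherwise collect every bright cell.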